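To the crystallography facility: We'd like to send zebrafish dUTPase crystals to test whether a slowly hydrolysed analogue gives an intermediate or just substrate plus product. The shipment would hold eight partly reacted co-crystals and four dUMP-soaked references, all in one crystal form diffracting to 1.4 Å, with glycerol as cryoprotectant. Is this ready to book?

Reply: Resolution is the usual worry with overlapping ligands, but 1.4 Å is suitable. I'd look instead at using a separately prepared standard as a known quantity. When a supposed known is wrong, the unknowns inherit its error, much as wrongly assumed ion permeabilities inflate a voltage dye's fitted sensitivity.

Your known is the soaked phosphate. In at least one dUTPase it relaxes, whereas product formed within crystals stays in the inverted pose. Yours may too, leaving an unassigned oxygen that falsely suggests an intermediate.

Please add reference crystals from the same analogue drops, aged to completion without fresh analogue. Send several ages, starting beyond four days. We'll check that the β- and γ-phosphates are gone, build the product from omit maps, and use that pose for the mixture if it differs from your soak.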